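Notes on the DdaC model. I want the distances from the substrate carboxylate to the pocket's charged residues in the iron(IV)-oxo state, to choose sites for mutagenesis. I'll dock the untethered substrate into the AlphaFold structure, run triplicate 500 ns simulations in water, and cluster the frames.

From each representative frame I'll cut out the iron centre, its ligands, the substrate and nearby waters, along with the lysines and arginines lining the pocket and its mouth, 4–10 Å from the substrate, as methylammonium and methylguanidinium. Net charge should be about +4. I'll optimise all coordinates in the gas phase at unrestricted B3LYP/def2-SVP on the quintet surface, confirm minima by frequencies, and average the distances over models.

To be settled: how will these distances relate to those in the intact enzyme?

They will not reliably represent the enzyme. Most will come out too long, while any cation that captures the carboxylate may end up artificially close.

Cutting out the side chains removes the backbone that positions them, and the gas phase removes screening by protein and water. With a net charge of +4 and every coordinate free, the loosely held cations will repel one another and drift outward, some leaving altogether. Two unit charges 8 Å apart in vacuum repel by roughly 40 kcal/mol, and nothing anchors the fragments at the pocket mouth. Optimisations may fail to converge or may transfer protons. Frequencies would only confirm minima of the rearranged cluster, and averaging cannot remove a bias that every model shares.

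For choosing mutations, I should take distances and salt-bridge occupancies directly from the solvated trajectories, using suitable iron(IV)-oxo parameters. If quantum refinement is needed, I should use QM/MM, or fix the truncation carbons at their protein positions and add a dielectric continuum.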